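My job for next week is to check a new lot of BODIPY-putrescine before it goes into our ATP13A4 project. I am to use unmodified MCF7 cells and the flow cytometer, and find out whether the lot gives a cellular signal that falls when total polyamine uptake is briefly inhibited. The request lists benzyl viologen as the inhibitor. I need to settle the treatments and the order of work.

Seeing ATP13A4 and benzyl viologen together makes me check the cells. In MCF10A cells overexpressing that transporter, the drug produces no detectable fall in labeled polyamine uptake, and I would use the spermidine analog MGBG there. But mine are unmodified MCF7 cells. Benzyl viologen lowers their uptake of labeled putrescine, spermidine and spermine, and a fall in total uptake is all I need. Changing to MGBG would add inhibition of polyamine synthesis for no benefit.

That leaves the ordinary procedure.

1. I will seed replicate wells at the same density for probe plus vehicle and probe plus inhibitor. Matching wells without probe will give me the background for each treatment.

2. I will pretreat with 1 mM benzyl viologen or vehicle for 90 minutes. This has to happen on the day of the assay, because prolonged exposure harms these cells.

3. I will add the new BODIPY-putrescine at 1 µM for 2 hours, protecting the plate from light and keeping the timing equal across wells.

4. I will wash away free probe, harvest the cells and add a viability dye. Then I will read all samples at the same settings, gating on live single cells and recording the dead fraction too.

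5. I will subtract background and compare inhibitor with vehicle. I am looking for a clear signal with vehicle and a lower one with the drug, at similar viability.

My note on the lot will describe the difference as benzyl viologen-sensitive uptake. The drop does not say which transporter carries the probe, and a reagent check does not need it to. I will book the cytometer and go ahead with benzyl viologen as requested.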